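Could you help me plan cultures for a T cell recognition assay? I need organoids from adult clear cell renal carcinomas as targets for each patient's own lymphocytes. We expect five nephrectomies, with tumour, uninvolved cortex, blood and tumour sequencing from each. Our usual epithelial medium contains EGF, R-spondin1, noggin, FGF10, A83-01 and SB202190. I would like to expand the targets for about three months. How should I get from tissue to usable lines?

Change the medium before the first specimen arrives: keep EGF, and leave out A83-01 and R-spondin1. Tumour digests carry normal kidney epithelium, which benefits from those two additives, while the carcinoma generally grows without them. After three months in your usual recipe, your targets could be largely normal cells.

Do not choose supplements from the sequencing. Although VHL loss induces the cells' own EGFR ligands, most of these tumours still require added EGF.

1. Make Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. Noggin and FGF10 can go too. These are customary doses that have not been optimised for kidney.
2. Include 10 µM Y-27632 while dissociating and through the first seven days.
3. Seed about 20,000 cells in each 40 µL dome of over 75% Matrigel. Plan on splitting 1:2 to 1:3 every two to three weeks.
4. Alongside, seed equal numbers of tumour and cortex cells separately in a rich medium with all four omitted factors restored, and in versions missing one factor apiece. The cortex is essential, because only it tells you whether an omission disadvantages normal cells.
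5. At two weeks, divide each organoid count by the same sample's rich-medium count. Drop factors whose tumour ratio remains near one, particularly if the cortex ratio falls. This also reveals the occasional EGF-independent tumour.
6. Inspect shape as well, since tumour organoids can turn hollow without SB202190.
7. Carry the combined omissions through several passages, in case one factor was covering for another.
8. Before adding lymphocytes, match histology, mutations and copy number to the original tumour. Follow 3p loss and any VHL mutation over time, and suspect normal overgrowth if the mutant allele fraction declines.

That last check matters because the medium's advantage is inferred from tissues grown apart. How much it protects a mixed culture is unknown.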